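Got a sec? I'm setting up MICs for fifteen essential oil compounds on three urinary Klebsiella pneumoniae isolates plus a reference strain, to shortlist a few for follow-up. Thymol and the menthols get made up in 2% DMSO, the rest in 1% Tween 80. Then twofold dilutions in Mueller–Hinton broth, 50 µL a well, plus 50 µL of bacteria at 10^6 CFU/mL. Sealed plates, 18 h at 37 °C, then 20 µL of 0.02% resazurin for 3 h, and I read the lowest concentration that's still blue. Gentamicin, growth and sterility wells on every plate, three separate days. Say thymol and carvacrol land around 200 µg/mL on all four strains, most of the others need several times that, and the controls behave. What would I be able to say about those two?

Metabolising bacteria turn resazurin pink, so the lowest blue well marks the concentration that held back growth, to within about one twofold step. Your mix gives the standard 5 × 10^5 CFU/mL, and sealing limits loss of these volatile compounds.

The two vehicles gave me brief pause, because Tween can trap oily compounds in micelles and make thymol in DMSO look better by comparison. But carvacrol is in Tween and still beats most of that group, and its isomer thymol gives the same value in DMSO, so the vehicle is an unlikely explanation for their lead. At 1% or less in the well, DMSO won't stop Klebsiella growing.

You could say that thymol and carvacrol were among the most potent of the fifteen under your conditions, inhibiting all three urinary isolates and the reference strain at about 200 µg/mL. The assay doesn't separate the two, and it measures inhibition, so any claim about killing would need subculture. I'd put both on the shortlist.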